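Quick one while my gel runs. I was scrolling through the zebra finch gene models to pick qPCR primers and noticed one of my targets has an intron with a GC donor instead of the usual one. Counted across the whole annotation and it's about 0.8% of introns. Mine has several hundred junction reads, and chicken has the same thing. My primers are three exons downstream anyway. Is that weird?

Not weird at all. GC-AG introns make up roughly 0.5 to 1% of introns in vertebrates, so your 0.8% is just what you'd expect. They're removed by the ordinary major spliceosome, and the rest of the donor site usually matches the consensus strongly enough to compensate for the C.

With several hundred junction reads and the same donor in chicken, yours is a real, conserved splice site. It won't affect an amplicon three exons downstream, so go ahead and order the primers.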